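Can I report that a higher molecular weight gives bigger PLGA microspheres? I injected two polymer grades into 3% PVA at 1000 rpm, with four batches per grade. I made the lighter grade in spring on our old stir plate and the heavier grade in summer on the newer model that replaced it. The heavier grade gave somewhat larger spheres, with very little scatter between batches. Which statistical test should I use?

A quick t test would credit molecular weight with whatever the replacement plate did. Stirrer models sharing an rpm setting can deliver different agitation, shifting mean diameter by something like a third. Low scatter cannot reveal a bias common to a plate's batches, and a 1/rpm estimate cannot dismiss it, however unlikely the implied speed error looks. Remake the lighter grade on the new plate with the same vessel, bar and needle, then compare grades there. Until then, report that both factors changed. Don't simply subtract a third, as that figure rests on little evidence.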